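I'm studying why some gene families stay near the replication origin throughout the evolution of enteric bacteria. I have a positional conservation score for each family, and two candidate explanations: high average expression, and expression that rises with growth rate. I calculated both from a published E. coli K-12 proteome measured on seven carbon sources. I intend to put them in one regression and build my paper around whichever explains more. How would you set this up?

Your two predictors come from the same seven conditions, but they are measured with very different precision. Seven points can give a decent mean while leaving even the sign of a slope in doubt. Noise shrinks a predictor's apparent effect, so average expression could win unfairly, and the quirks of one study could even reverse the growth effect. Improve the slopes before comparing them.

Most importantly, assemble every wild-type, steady-state E. coli dataset with at least a twofold span of growth rates, seeking dozens of conditions in total. Batch cultures and chemostats both qualify, as does ribosome profiling if you accept synthesis as a proxy. Map them to one reference, and turn mass fractions into copy fractions by dividing by molecular weight and renormalizing.

Study by study, discard genes detected in fewer than half the conditions and add a pseudocount near the lowest detected fraction, around 10⁻⁸. Because zeros can then drive the answer, also try leaving them out. Fit ln(fraction) against growth rate with a minimum of three points, always within a study, so that laboratory offsets stay out of the slopes.

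For genes represented in most studies, your new predictor is Σ(k/SE²)/Σ(1/SE²), with k the slope and SE its standard error. Confirm that no small study dominates through a lucky fit. Show readers the agreement in sign and each study's own relationship with conservation.

Now choose several numbers of conditions and make about 100 random draws at each. Rebuild both predictors for every draw, rerun the regression, and plot the standardized coefficients against the number of conditions. Expect the mean to settle sooner. If the slope's coefficient is still growing when you run out of data, it is probably too small, and second place would not show that growth dependence matters less. How much extra conditions help is not established for every case, so include this plot in the paper.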